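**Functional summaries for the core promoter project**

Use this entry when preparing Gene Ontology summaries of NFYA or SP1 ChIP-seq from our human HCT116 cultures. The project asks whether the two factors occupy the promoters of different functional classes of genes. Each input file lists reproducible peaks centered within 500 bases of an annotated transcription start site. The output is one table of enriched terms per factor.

The usual approach gives each peak to its nearest gene, which can misassign distant enhancers. Where peaks lie beyond 5 kb, an enhancer-gene map can significantly improve Poly-Enrich results, but only if unlinked peaks still go to the nearest gene. This project's peaks all lie within 500 bases, so that concern does not apply.

1. Match the annotation to the genome build of the peak file, because mismatched coordinates produce wrong neighbors.
2. Assign each peak to the nearest start site, because occupancy of that promoter is what we are studying.
3. Flag peaks between closely spaced divergent genes, because position alone may not distinguish the two.
4. Run Poly-Enrich with loci matching the promoter windows, so that the test reflects the regions eligible for inclusion.
5. Use the same settings and false discovery threshold for both factors, so that analysis choices do not create differences between them.

No enhancer links are needed for these files. Use ordinary nearest-gene assignment and label both tables as promoter occupancy results.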